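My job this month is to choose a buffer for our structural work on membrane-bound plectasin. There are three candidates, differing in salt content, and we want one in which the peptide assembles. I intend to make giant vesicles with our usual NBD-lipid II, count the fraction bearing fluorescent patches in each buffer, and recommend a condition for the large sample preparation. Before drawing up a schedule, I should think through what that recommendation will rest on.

Everything rests on patches appearing when plectasin assembles, and our usual probe fails that requirement. Its NBD is on the stem lysine, and with the dye there plectasin produces no visible clusters. I could reject all three buffers and spend weeks adjusting salt for no reason.

The lysine side chain is mobile in the complex and unnecessary for binding, which makes this easy to overlook. Its backbone is held rigid, though. The dye might interfere there, or it might just be dimmed within assemblies. I don't have to settle that, because relocating it to the tail is already known to make the clusters visible.

Here is my order of work.

First, I'll arrange custom synthesis of lipid II with NBD at the far end of the isoprenyl tail. This matters more than any imaging detail, so it sets the schedule.

Second, I'll prepare DOPC giant vesicles containing 0.4 mol% of that probe for each buffer, keeping the inside and outside osmotically matched.

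Third, I'll split each preparation, give one half 1 µM plectasin, and leave the other untreated. Incubation times and confocal settings will be identical.

Fourth, I'll count patch-bearing vesicles and judge each buffer against its own untreated half. Patches that appear without peptide earn a buffer no credit.

Fifth, I'll check the leading buffer without dye. Fluorescence follows a modified lipid, whereas our structural sample needs the peptide itself to assemble on native lipid II. I'll ask the facility for atomic force microscopy of plectasin on membranes with 1% lipid II, and on membranes with none. If no buffer gives patches, I'll do this before discarding any of them.

I'll commit the large preparation to a buffer in which the tail probe shows plectasin-dependent patches and force microscopy confirms assembly.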